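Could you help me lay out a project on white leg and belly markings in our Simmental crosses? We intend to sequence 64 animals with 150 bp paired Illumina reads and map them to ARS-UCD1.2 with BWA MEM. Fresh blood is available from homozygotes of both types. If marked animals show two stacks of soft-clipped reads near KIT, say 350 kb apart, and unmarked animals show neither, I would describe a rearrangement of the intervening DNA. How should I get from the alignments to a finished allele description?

The customary approach takes each stack as a breakpoint and joins the two, and its flaw is that one of those sites may be perfectly intact. At cattle KIT, one segment missing from the reference can produce clipped reads at its true position and also hundreds of kilobases away. The aligner puts reads from that segment at the best match available, probably a short shared repeat, and clips the rest. Both stacks come from a real allele, so even perfect agreement with the markings cannot establish location.

Build the project around sequencing across both sites.

1. Extract high-molecular-weight DNA from marked and unmarked homozygotes. Heterozygotes are a poorer choice because PCR favours their shorter allele.
2. Design a primer pair around each stack, in flanks where reads align cleanly. Include both sites, however convincing either looks.
3. Run long-range PCR. Start with 10 touchdown cycles, annealing from 70°C and dropping 1°C per cycle, followed by 25 cycles at 60°C. For a 13 kb product, extend for 13 minutes at 68°C.
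4. Size the products on 1% agarose and sequence them with long reads. This is the deciding step. A real breakpoint shows altered sequence in marked animals, whereas an intact site matches the reference all the way through.
5. Correct the recovered consensus with your Illumina reads and find its position by BLAST.
6. Insert it into ARS-UCD1.2 and adjust the junctions until reads are no longer clipped there.
7. Remap all 64 animals and inspect both original sites. With the missing segment supplied, expect the discordant mapping to largely clear at both. For any stack that persists, examine spanning long reads from a marked homozygote, and call the site intact if they match the original reference from flank to flank.

Collect blood for both PCR assays now, and write the allele description from the sequenced products and the remapped cohort.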